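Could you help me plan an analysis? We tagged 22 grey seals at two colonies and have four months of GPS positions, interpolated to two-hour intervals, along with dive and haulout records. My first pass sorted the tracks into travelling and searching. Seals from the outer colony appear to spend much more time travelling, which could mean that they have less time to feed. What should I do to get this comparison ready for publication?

First check whether the outer seals just search more widely. A single search state can push loose searching into transit, barely affecting some seals and substantially undercounting others.

1. Assign separate known states to intervals with diving below half the maximum possible time and to location gaps over six hours.
2. Pool both colonies and fit hidden Markov models with two and three movement states. Use gamma steps, zero-mean wrapped Cauchy turns and about 25 random starts.
3. Name the three states focused search, broad search and transit, from slowest and most tortuous to fastest and straightest.
4. Map both classifications. Retain the third state if it coherently removes winding stretches from transit, and check whether seals reach and leave focused search through it. BIC alone is too generous to extra states.
5. Most importantly, tabulate focused, broad and total search per seal and repeat your colony comparison.

If the gap closes, your finding may concern search scale. If it persists, a budget difference is better supported. Either way, feeding needs confirmation by video or accelerometers, especially near haulouts, where resting resembles search.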